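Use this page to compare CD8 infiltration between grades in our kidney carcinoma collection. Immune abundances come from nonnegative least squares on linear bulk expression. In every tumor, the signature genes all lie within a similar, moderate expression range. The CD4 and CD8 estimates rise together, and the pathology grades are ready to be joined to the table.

Bulk expression sums transcripts from immune and malignant cells. When tumors massively overexpress a signature gene, its squared residual can drive similar subsets in opposite directions.

1. Note the expression range and correlation, because repeated removal of each tumor's top signature gene is meant for r ≤ -0.3. Here no gene is extreme and the correlation is positive.
2. Retain the existing fit, since pruning would only discard information.
3. Compare CD8 estimates between grades as usual, because these relative abundances are comparable within one cancer type.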